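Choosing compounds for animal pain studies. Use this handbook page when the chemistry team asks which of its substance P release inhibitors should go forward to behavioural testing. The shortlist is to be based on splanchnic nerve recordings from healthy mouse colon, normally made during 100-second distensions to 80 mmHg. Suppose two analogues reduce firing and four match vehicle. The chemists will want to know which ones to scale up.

1. Keep all four apparent failures in contention. These distensions also miss the NK1 antagonist aprepitant and the release inhibitor cromolyn, each of which removes about a third of the response to a slow rise to 120 mmHg.
2. Retest all six analogues. Stop contractions with atropine and nifedipine (10 µM each), then record two 0-40 mmHg references at 1 mL/h, outflow closed.
3. Assign separate colons to each analogue, vehicle or 10 µM aprepitant, maintaining exposure throughout. Aprepitant checks that NK1-dependent firing is detectable.
4. Fill once from 0 to 120 mmHg at 1 mL/h. Shorten neither the time nor the pressure range, since either might account for the sensitivity.
5. Normalise baseline-subtracted firing to the second reference peak, as a percentage, and compare pressure-response areas with vehicle. Describe hits as reducing firing, because this measurement alone doesn't prove reduced release.
6. Once aprepitant shows inhibition, draw up the scale-up shortlist from these slow-ramp comparisons.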